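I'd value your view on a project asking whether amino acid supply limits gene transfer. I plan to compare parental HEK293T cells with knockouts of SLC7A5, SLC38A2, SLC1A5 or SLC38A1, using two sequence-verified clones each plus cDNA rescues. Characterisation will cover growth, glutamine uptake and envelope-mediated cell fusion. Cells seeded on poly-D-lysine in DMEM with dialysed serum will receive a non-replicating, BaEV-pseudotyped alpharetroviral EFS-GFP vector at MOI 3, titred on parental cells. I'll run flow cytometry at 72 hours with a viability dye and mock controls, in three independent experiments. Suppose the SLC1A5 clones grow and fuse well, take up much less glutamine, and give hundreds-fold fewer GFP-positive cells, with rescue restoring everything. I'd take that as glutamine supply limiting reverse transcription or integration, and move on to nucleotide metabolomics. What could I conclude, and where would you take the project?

Two independent clones and a cDNA rescue would make a strong case that the phenotype follows SLC1A5 loss, largely excluding off-target editing and clonal variation. Good growth and viability gating would also argue against general sickness or a failure to divide. The difficulty is that SLC1A5 encodes ASCT2, which is both a glutamine transporter and a receptor for the BaEV envelope. Knockout removes both functions, and rescue restores both, so neither distinguishes metabolism from entry.

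Preserved fusion might seem to exclude an entry defect, but it does so only weakly. If the assay uses another envelope, it says nothing about BaEV receptor availability. If it uses BaEV, fusion could proceed through the alternative receptor ASCT1, encoded by SLC1A4. Abundant envelope across broad, prolonged cell contacts may tolerate receptor levels that support very little infection by individual particles.

The size of the effect also fits poorly with nutrient limitation. Cells that grow well are supplying enough nucleotides to replicate billions of base pairs, whereas reverse transcription requires only thousands. Reverse transcriptase can be sensitive to nucleotide concentration, but a hundreds-fold block in normally cycling cells would be surprising. Saturation at MOI 3 would compress the difference, so it cannot explain it. Metabolomics could well reveal altered pools after transporter loss without showing that they caused the transduction defect.

The supportable conclusion is that SLC1A5 is needed for efficient transduction by this pseudotype, with receptor loss much the likeliest explanation and a serious risk of mistaking it for glutamine limitation. One change should precede metabolomics: test the same alpharetroviral core and GFP genome pseudotyped with VSV-G, alongside BaEV, in parental, knockout and rescued cells at matched, nonsaturating doses. Normal VSV-G transduction would strongly locate the defect at envelope-dependent entry and argue against the proposed mechanism. A rescuable defect shared by both envelopes would support a later block and justify examining nucleotide supply.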